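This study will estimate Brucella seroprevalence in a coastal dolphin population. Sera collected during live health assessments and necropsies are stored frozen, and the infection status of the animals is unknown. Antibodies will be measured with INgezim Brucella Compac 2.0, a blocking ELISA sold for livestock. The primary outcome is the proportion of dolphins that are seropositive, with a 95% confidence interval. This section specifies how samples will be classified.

The usual first choice would be the manufacturer's dilution of 1:5 or 1:10. We will use neither for classification, because both produce false positives in dolphins, approaching a quarter of unexposed animals at 1:5. Our working dilution will be 1:20 (5 µL serum and 95 µL diluent), with the cut-off unchanged at 40%.

We will verify this setting before testing study samples. Reference positives will be culture-confirmed dolphins. Reference negatives will be several dozen dolphins under human care with prior negative serology and neither wild contact nor compatible clinical history.

Each reference serum will be assayed in duplicate at 1:5, 1:10, 1:20 and 1:40. Percent inhibition, defined as 100 × (1 − sample optical density / negative control optical density), will be plotted by panel. Dilutions yielding any false positive will be rejected. Because overdilution loses true positives, we will adopt the most sensitive of those remaining.

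Sensitivity and specificity will be reported with confidence intervals, using independent sera where available. The dilution will remain provisional, since confirmed cases are scarce and may not represent early infections.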